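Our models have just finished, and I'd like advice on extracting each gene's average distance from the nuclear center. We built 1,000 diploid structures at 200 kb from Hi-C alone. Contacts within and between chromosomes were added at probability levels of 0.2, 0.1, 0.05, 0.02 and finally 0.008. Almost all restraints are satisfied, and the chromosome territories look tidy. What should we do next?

Your last level, 0.008, stands out. It excludes interchromosomal contacts expected in roughly two to seven of your structures, and their sheer number makes them essential for radial placement. Tidy territories and satisfied restraints cannot expose that loss. Before measuring genes, add interchromosomal stages at 0.004 and 0.002, repeating assignment and optimization to convergence at each. Run independent replicates too, because profiles that move more between stages than between replicates remain sensitive to the cutoff. Only simulations back the 0.002 endpoint, so compare the finished positions with lamin DamID.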